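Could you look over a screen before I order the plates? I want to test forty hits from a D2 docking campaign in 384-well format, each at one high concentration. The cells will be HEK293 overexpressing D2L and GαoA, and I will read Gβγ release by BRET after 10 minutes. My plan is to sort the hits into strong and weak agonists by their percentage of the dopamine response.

Overexpressed D2L paired with GαoA is what catches my eye. In that combination even feeble agonists can equal dopamine's maximum, so your percentages may barely differ. Labs disagree on this, so first run aripiprazole, a weak partial agonist, and dopamine up to about 10 µM. If efficient coupling is saturating the signal, as seems likely, extra replicates will not separate tied hits. Arrestin recruitment with added GRK2 does spread their maxima. Unless aripiprazole falls clearly short, use your screen to find active compounds and grade them by arrestin recruitment.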